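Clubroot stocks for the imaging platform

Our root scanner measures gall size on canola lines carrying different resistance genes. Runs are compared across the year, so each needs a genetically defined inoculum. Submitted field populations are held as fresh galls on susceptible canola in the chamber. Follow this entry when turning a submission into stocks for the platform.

1. Digest mature galls with cellulase and pectolyase to free host cells.
2. Pick individual intact, spore-filled cells. Each usually yields a nearly pure isolate, probably because one genotype dominates.
3. Rinse until no free spores remain, since these could introduce other genotypes.
4. Break each cell and give all its spores to one pot of susceptible seedlings. Thousands infect reliably, whereas one seldom does.
5. Sequence the resulting spores to at least 40×, retaining mixed calls. Accept about 1% mixed SNPs or less, and otherwise re-isolate, because occasional stocks stay mixed.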